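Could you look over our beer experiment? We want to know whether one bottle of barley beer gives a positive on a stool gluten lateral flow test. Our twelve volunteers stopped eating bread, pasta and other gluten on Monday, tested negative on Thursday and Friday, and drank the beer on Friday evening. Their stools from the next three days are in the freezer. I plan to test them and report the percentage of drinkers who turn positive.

Your frozen samples cannot isolate the beer, because all were passed within about eight days of a normal diet. Gluten eaten in grams can show up again after several negative days, at levels like those from a small new exposure. Thursday's and Friday's results do not rule that out.

Record anyone who turns positive as "indeterminate, possible carryover". Explain that the timing fits the beer but delayed excretion cannot be excluded. Report the rate with these people counted as detected and then as undetected, which here makes the lower figure zero.

For a firmer answer, repeat with longer than a week of gluten-free meals, and still require negative stools. Two weeks is cautious, though untested. Collect every bowel movement, homogenise it and test two aliquots.

The timing evidence is thin and comes from capsules and ELISA, so check it for your foods and strips. Include a group given no beer, with identical screening and sampling. If their positive fraction is c and the drinkers' is q, estimate beer detection as (q − c)/(1 − c), assuming independence.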